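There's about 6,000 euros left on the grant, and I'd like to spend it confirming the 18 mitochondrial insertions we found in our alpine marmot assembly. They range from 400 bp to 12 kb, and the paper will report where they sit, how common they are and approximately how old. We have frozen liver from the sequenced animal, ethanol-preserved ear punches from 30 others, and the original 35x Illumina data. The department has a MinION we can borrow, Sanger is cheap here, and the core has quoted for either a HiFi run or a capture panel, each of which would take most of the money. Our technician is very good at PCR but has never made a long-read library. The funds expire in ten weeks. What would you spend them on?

I'd spend it on PCR and Sanger, plus one MinION run of the long amplicons. That covers position, frequency and age while playing to your technician's strengths. Roughly, I'd allocate it like this:

- Put 1,200 euros towards extractions, primers and sequencing both junctions of all 18 loci from the liver. Check the Illumina junction reads first, and anchor every product in unique nuclear flank so mtDNA cannot amplify.
- Allow 1,300 for genotyping the 30 animals, about 540 reactions before repeats. Two flanking primers and one internal primer distinguish all three genotypes, and products under 500 bp suit ear punches.
- Use 2,500 for amplifying each whole insertion from liver with a long-range proofreading polymerase and sequencing it. Sanger handles those up to about 2 kb, and the rest can share one flow cell. Amplicons make a forgiving first library, though an outside amplicon service may be cheaper.
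- Keep 1,000 for redesigns and repeats.

The full sequences matter because mitochondrial reads can overwrite NUMTs during assembly polishing, making them look too young. Check other marmot genomes for shared insertions as a free test of age.

HiFi would be better only if many loci sit in repeats that defeat primers, and it gives no frequencies. Capture pays off with hundreds of animals.

Order primers now, test them by week three, and ask whether invoices must arrive before expiry.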